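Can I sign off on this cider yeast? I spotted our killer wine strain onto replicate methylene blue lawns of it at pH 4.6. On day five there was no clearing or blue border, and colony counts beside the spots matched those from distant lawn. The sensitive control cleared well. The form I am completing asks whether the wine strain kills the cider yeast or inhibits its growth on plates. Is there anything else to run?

You can sign it off. Those three readouts fall short when the question is whether a yeast responds at all, because they can all miss a late, raised white halo of living, elongated cells. That broader question calls for longer incubation, microscopy and a toxin-cured producer for comparison. Your form asks only about killing and growth inhibition, which are exactly what you measured, and your sensitive control shows that the assay worked. Write "no killing or growth inhibition detected after five days at pH 4.6," and add the incubation temperature.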